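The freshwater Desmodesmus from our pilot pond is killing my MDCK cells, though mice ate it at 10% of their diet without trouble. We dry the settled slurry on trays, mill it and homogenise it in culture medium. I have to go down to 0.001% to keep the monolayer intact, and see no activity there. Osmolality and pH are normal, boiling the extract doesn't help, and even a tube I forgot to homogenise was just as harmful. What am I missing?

My best bet is pond-medium residue dried onto the algae, which can harm a monolayer while being tolerated in feed. Your unhomogenised tube also suggests something outside the cells, although drying and milling will already have broken some. Salts are suspected but unproven, and normal osmolality doesn't exclude a toxic residue.

Wash the powder before homogenising: suspend it at 10% w/v in isotonic medium, pellet gently and repeat, then resuspend to the starting volume. Titrate washed extract, unwashed extract and the saved washes from 0.0001 to 1%. Toxic washes and a better-tolerated extract indicate removable material, but compare protein and pigment too, since a depleted extract also looks less toxic.

If washing doesn't help, I'd consider these causes, in order:

1. A flocculant is coating the algae. Cationic polymers, including chitosan, survive boiling, disrupt monolayers and wash off poorly, so harvest by centrifugation without additives.
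2. Metals or cleaning residues are getting in, such as zinc from galvanised trays, copper from pond treatments or quaternary ammonium disinfectant. Rinse the biomass, then freeze-dry it or dry it on clean glass.
3. The slurry is spoiling as it dries, releasing free fatty acids or heat-stable microbial products. Freeze it straight after harvest.
4. Particles are settling on the monolayer. Spin the extract at 10,000 g for 10 minutes and filter at 0.2 µm, though this may remove lipophilic actives.

To separate these, collect pond culture upstream of any dosing, centrifuge it and wash it twice. Wash the same day's settled slurry likewise, then dry half of each on your trays and half on glass. Titrate all four alongside your current extract with and without filtration. Include any flocculant alone, at the concentration expected if it all ended up in the biomass.

If only the slurry samples are toxic, the settling step is responsible. If only tray-dried samples are, suspect the trays and send powder for ICP metal analysis. For a quicker clue, preincubate your current extract with heparin at 10 to 100 µg/mL, including a heparin-only control. Rescue points strongly to a polycation.

If even washed, freeze-dried, additive-free material is toxic, check the pond for cyanobacteria and compare it with a laboratory-grown culture. Don't write off activity yet, since 0.001% is only 10 µg/mL of crude biomass.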